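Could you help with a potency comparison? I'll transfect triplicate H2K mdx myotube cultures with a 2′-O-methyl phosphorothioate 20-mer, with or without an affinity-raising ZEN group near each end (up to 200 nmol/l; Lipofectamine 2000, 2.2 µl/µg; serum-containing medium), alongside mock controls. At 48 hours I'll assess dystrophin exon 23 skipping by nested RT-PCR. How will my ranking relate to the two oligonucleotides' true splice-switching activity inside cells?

The first thing to ask is whether Lipofectamine will treat both oligonucleotides alike. Cationic lipids were developed for DNA and RNA, and rely on a negatively charged backbone to form complexes. Both of your 20-mers have that, and two small ZEN groups leave it essentially intact. Their hydrophobicity could alter packaging or release somewhat, but reversing a severalfold potency difference would take a comparably large delivery bias, which is unlikely with the same sequence and phosphorothioate backbone. That chemistry also protects both compounds against serum nucleases.

The readout is more likely to blur the comparison. Nested PCR favours the shorter, skipped product and can plateau, while skipping itself may saturate near 200 nmol/l. However, both oligonucleotides generate the same amplicons, so these effects should distort the size of the gap without reversing the order.

Your ranking should therefore reflect their relative splice-switching activity inside cells, with the higher-affinity ZEN version probably ahead. Compare them on the rising part of the dose-response curve, and treat the fold difference as approximate and a tie at the top dose as uninformative. Because the lipid supplies entry and endosomal escape, the ranking need not carry over to unassisted uptake or delivery to muscle in a mouse, but it suits the question you are asking.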